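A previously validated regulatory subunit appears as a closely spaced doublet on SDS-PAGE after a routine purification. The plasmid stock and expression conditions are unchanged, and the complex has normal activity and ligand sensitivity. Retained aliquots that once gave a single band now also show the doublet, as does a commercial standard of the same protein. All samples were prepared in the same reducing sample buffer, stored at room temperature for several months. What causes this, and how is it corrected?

The most likely cause is that the reducing agent in the sample buffer has gone off. Over months at room temperature, DTT oxidizes, and beta-mercaptoethanol both oxidizes and evaporates. Some molecules then retain or form an intramolecular disulfide, which keeps them more compact and usually makes them run slightly faster than the fully reduced protein. The same doublet in retained aliquots and a commercial standard points to the gel preparation, and the normal activity and ligand sensitivity indicate that the protein itself is fine.

To correct it, make new sample buffer and add fresh reductant just before use, to a final concentration of 50 to 100 mM DTT or 2.5 to 5% beta-mercaptoethanol. Heat at 70 °C for 10 minutes or 95 °C for 5 minutes and load promptly. For a membrane protein that aggregates on heating, use 37 °C for 30 minutes instead.

One gel will confirm the cause. Run the new preparation and the standard in old buffer, old buffer supplemented with fresh DTT, and completely fresh buffer. If adding DTT collapses the doublet, the reductant was exhausted. If only the fresh buffer works, something else in the old mixture has deteriorated, and replacing it still solves the problem. Any nonreduced control should sit a few lanes away, because reductant diffuses between wells.

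If the doublet survives fresh buffer, the protein may be reoxidizing during the run. Reduce with 10 mM DTT, cool, and alkylate with 30 to 50 mM iodoacetamide for 30 minutes in the dark at about pH 8 before loading. With Bis-Tris gels, adding the manufacturer's antioxidant to the cathode buffer also helps. If it still persists, try a new gel batch and fresh running buffer, checking whether the ladder bands are doubled too.

There is no need to repeat the purification. In future, store the sample buffer without reductant and keep 1 M DTT in single-use aliquots at −20 °C.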